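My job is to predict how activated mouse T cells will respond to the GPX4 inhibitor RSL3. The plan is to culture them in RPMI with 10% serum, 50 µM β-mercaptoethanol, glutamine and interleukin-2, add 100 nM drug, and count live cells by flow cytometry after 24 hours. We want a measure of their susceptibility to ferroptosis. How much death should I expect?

Going down the recipe, I notice a reactive supplement that we never vary, at 500 times the drug concentration. With that much of anything, an incidental effect can overtake the intended one. I'm reminded of tethering actin filaments to avidin, where salt meant to reduce background sticking can nearly abolish attachment, probably by screening the charges that draw the two together.

Our supplement is β-mercaptoethanol (BME), there to help the cells obtain cysteine. I'd be tempted to ignore it because RSL3 acts further downstream. But it can protect stem cell-derived motor neurons from RSL3, probably as a radical scavenger. If it does so here, I'll see too little death and wrongly credit the T cells with resistance. That is only a suspicion, since results differ between labs and I have different cells in a different medium.

So I won't promise a number until I've split one culture, washed it, and treated it with and without BME, making drug dilutions in the corresponding medium. I'll use twofold steps from 2 µM to below 1 nM. Mouse T cells often depend on BME, so each arm needs vehicle controls to show whether withdrawal itself does harm. If those stay healthy, masking should appear as a higher EC50 with BME, and 1 µM ferrostatin-1 should prevent the extra death without it.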